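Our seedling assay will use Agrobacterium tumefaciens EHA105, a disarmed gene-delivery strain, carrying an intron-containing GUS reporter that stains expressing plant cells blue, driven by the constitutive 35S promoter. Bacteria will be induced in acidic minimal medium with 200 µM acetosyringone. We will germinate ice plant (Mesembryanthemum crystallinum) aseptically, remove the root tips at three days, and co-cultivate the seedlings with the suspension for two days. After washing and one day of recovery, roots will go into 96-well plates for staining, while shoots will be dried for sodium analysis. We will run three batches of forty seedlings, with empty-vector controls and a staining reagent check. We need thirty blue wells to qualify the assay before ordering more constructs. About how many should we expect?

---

Three batches of forty give us 120 wells, so thirty blue ones require a quarter of the roots to stain. That sounds modest for seedling co-cultivation, but the familiar high success rates come largely from Arabidopsis, scored on whole seedlings, where most of the blue is in the cotyledons. We are using another species and scoring only its roots.

Delivery conditions look sound, since acidic medium and 200 µM acetosyringone should induce the transfer machinery, and three days from inoculation is normally enough for transient GUS expression. The intron prevents bacteria from making active enzyme, and the empty-vector controls will expose any native staining. None of that gives us reason to worry.

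The promoter is also active in roots, but it can only work in cells that receive the DNA, and susceptibility varies greatly between organs. Intact young roots are often poor recipients under these conditions. Cutting the tip offers a wound, yet it also removes the dividing cells and leaves only a tiny exposed surface. A disarmed strain will not induce growth that multiplies those few recipient cells, and one day of recovery allows little regrowth. The cotyledons could therefore express well while the roots stay white.

Our sampling makes that risk serious, because the likeliest blue tissue goes into the drying oven. Even if 80 percent of seedlings expressed somewhere, and a generous one in ten of those did so in the root, we would get about ten wells. Those figures are illustrative, but reaching thirty would need nearly one in three. The reagent check could not distinguish failed delivery from delivery to the shoot.

We should expect only a handful of blue wells, roughly zero to ten, and are moderately confident of missing thirty, although ice plant roots could surprise us. Before committing the three batches, we should stain a small set of whole seedlings and score roots and cotyledons separately, then base qualification on whichever organ actually expresses.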